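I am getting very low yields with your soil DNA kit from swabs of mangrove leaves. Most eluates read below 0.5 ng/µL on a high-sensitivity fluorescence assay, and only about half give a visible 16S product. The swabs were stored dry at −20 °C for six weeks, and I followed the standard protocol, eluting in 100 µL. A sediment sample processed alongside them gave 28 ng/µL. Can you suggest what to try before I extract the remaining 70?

Low biomass is the likeliest cause. Your sediment yield suggests the kit works, and that storage is normally fine. Try these changes on spare swabs first:

1. Cut the head into the bead tube, heat in lysis buffer at 65 °C for 10 minutes, then bead-beat. Spin the swab dry to recover trapped lysate.
2. Carry all supernatant forward, scaling the binding solution accordingly.
3. Elute in 50 µL, wait five minutes before spinning, and reapply the eluate.
4. Amplify neat and at 1:10, using up to 35 cycles and an extraction blank. Better amplification after dilution indicates inhibitors such as tannins, so add 0.4 µg/µL BSA.

Judge success by PCR, since unquantifiable extracts often sequence well. If failures persist, pool replicate swabs or use a low-biomass kit.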